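After weeks in a cold room and a season under glass, wheat that resists the fungal disease bunt outdoors can fill with diseased heads. The long chill probably weakens some resistances, and a breeder who trusts the greenhouse discards useful genes.

Heartworm larvae raised in dishes mislead too. They are paralysed by much lower drug concentrations than larvae of the same age from animals, probably because they are stunted. The biology differs, but both substitutes overstate vulnerability.

**Exercise**

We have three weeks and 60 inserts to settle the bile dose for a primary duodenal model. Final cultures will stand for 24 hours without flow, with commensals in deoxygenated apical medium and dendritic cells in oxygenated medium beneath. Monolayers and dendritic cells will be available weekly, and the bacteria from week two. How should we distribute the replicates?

**Solution**

Anything run in week one lacks part of the final environment, and living material can fail in a substitute setting while coping in the intended one. Sterile inserts are our greenhouse or culture dish. Using them to shortlist doses could commit every later replicate to too little bile.

Unlike the wheat breeder, we can assemble the relevant setting indoors. In this model, fasted-state bile and commensals can be destructive separately yet leave the epithelium intact together, although the evidence is narrow and the reason unknown.

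Wait for the bacteria, then use 30 inserts in each remaining week. Assign triplicates to 0, 2, 4 and 8 mM bile salts, with and without commensals, plus sterile 0 and 4 mM in air. Compare viability and dye leakage in combined wells with untreated hypoxic wells. Keep the passing dose closest to 4 mM, without requiring either single-component control to survive.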